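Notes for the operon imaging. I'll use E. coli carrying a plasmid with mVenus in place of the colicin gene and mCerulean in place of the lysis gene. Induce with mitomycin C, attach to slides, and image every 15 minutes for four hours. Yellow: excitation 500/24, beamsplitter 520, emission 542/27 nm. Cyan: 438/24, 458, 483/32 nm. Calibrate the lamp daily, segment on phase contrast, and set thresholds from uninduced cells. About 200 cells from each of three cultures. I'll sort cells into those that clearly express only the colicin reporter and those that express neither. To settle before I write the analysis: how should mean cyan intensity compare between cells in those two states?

Both groups are cyan-negative by definition, so I am asking whether bright yellow cells would pick up extra cyan signal anyway.

The obvious route is mVenus bleeding into the cyan channel. That channel excites at about 426–450 nm and collects at about 467–499 nm. mVenus absorbs maximally near 515 nm and emits near 528 nm. I would roughly estimate a few percent of peak excitation in that band, with around a percent or less of its emission passing the filter. Multiplying these gives leakage of a few parts in ten thousand. Even if mVenus reached a hundred times the cyan background in equivalent brightness, it would add only a few percent. It would need to be thousands of times brighter to rival that background. Leakage the other way is also small, since mCerulean barely absorbs at 488–512 nm.

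I also consider real cyan expression below threshold. The genes share a promoter, so some yellow-only cells could be just about to turn cyan. That could nudge their mean upwards, but a threshold set from uninduced cells confines the shift to the baseline range, and taking only clear cases reduces it further.

I therefore expect mean cyan intensity to be about the same in colicin-only and double-negative cells, near the uninduced level of autofluorescence plus basal expression. I would write the analysis with that expectation, comparing the groups at matched times, without a bleed-through correction. Any small excess is more likely to be weak lysis-reporter expression than yellow leakage.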